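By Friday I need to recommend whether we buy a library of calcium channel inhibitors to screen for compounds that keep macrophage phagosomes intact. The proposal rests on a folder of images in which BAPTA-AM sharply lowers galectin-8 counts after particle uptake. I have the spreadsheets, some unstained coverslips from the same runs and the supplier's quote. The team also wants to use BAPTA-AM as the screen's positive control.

The purchase only makes sense if those phagosomes really stayed intact, and these counts cannot tell me that. Galectin-8 can need Ca²⁺ leaking from the wound in order to assemble there. We could end up selecting compounds that merely block its arrival. I only know of evidence for bacterial damage, so I need to check our particles.

I'll stain the spare coverslips for both galectin-8 and galectin-3, which still arrives under chelation, plus LAMP1. After segmenting each channel independently, I'll calculate mean galectin-3-positive compartments per cell with particles minus the mean without, then compare treatments within each run. Vehicle must give a clear, unsaturated response, and I'll use fractions if compartment numbers differ. Galectin-8 gets its own column. The next run should include equimolar EGTA-AM as a slow-chelator comparison.

If galectin-3 holds or rises, I'll advise against both the purchase on this evidence and the proposed control. If both markers fall, I'll want reduced release of preloaded dextran before approving, especially as galectin-3 favours large lesions. Until then, the order waits.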